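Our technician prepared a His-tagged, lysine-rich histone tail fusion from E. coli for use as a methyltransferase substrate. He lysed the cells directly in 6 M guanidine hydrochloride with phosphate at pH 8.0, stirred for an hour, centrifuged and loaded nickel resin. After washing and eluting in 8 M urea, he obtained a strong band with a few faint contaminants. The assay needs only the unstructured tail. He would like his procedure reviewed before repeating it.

The procedure is sound. A lysine-rich fusion does deserve a second look, because soluble cationic fusions purified under native conditions can be lost in the nickel flow-through and wash. The suspected causes are a masked tag, soluble aggregates and association with host proteins. In that setting, it is worth incubating unclarified lysate with 0.2% sarkosyl for 15–18 hours at room temperature and including the detergent during elution.

This lysate, however, was made in 6 M guanidine hydrochloride. That unfolds proteins and disrupts the associations that could hide a tag. The strong eluted band is consistent with good capture, and the substrate has no fold to preserve. Adding sarkosyl would cost a night and introduce something else to remove. He should repeat the ordinary denaturing preparation.

1. Resuspend the cells in 6 M guanidine hydrochloride, 100 mM sodium phosphate and 10 mM Tris at pH 8.0. Stir for an hour at room temperature, and sonicate if the lysate is viscous.
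2. Centrifuge at 15,000 × g for 30 minutes and keep the supernatant.
3. Mix it with equilibrated nickel resin for 30–60 minutes, staying within the resin's stated capacity.
4. Wash with buffered 8 M urea containing 500 mM NaCl and 20 mM imidazole at pH 8.0. Make the urea fresh and do not heat it, because cyanate can modify the lysines needed for the assay.
5. Elute in the same buffer with 250 mM imidazole.
6. Examine the fractions by SDS-PAGE. Remove guanidine from any load or flow-through samples first, since it precipitates with SDS.
7. Pool the cleanest fractions and dialyze into assay buffer, using a membrane cutoff well below the protein's mass.
8. Spin out any precipitate, measure the remaining protein and confirm its intact mass before freezing aliquots.

He can go ahead with the next batch on his usual schedule.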